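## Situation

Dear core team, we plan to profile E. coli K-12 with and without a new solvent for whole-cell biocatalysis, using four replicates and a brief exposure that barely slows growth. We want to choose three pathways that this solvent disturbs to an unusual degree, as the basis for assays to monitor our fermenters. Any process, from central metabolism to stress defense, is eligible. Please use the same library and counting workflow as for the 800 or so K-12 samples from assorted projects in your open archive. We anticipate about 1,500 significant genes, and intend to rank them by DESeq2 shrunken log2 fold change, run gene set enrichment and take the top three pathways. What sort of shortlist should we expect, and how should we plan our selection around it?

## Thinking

Thank you for spelling out the goal, because the word "unusual" determines what the ranking has to measure.

A collapse in growth could swamp the comparison, but your brief, mild exposure makes that unlikely. Noisy, weakly expressed genes could top the list, but four replicates and shrinkage largely deal with them. Having 1,500 significant genes is no obstacle either, since enrichment uses the whole ranking.

Fold change itself is harder to dismiss. It reflects both how hard the solvent pushes and how far a gene's regulation lets it move. From general knowledge of E. coli, flagellar, acid resistance, iron uptake, anaerobic respiration and sugar utilization genes swing widely under many treatments, while much of core metabolism moves little. Shrinkage preserves those large, well-measured swings, and enrichment rewards their coordinated operons. An eightfold change in motility could therefore be routine, while a 1.5-fold shift in a normally steady pathway could be exceptional. Your untreated controls cannot reveal this, because they say nothing about responses to other treatments.

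We would thus expect your proposed shortlist to be dominated by habitual responders, plausibly motility, acid or general stress, and envelope stress such as the phage shock response. We are fairly confident of that tendency, and much less sure of the names. The changes would be real, but assays built on them might respond just as strongly to ordinary shifts in fermenter aeration, pH or feed. Simply excluding stress pathways would also be wrong, since this solvent may drive one far beyond its usual range.

The archive supplies the missing comparison, with the same workflow. We recommend running your experiment as designed, and building treatment-versus-control contrasts within each archived project so that differences between projects largely cancel. Put those through your ranking and enrichment pipeline, giving each pathway its own distribution of scores across perturbations. Then, among pathways clearly changed in your replicates, choose the three distinct ones whose solvent response is most extreme relative to their own archive history, even if they sit well down the original list.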